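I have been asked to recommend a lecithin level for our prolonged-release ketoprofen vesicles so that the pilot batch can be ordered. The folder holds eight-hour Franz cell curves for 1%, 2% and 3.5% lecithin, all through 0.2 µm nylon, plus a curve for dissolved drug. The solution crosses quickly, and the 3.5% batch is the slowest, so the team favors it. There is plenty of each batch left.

My recommendation depends on whether that slowness belongs to the vesicles. If they associate with nylon, the batch with the most lecithin could be held back severalfold, and might really be our fastest. The solution curve cannot settle this, because it involves no vesicles. Nor can the wide gap between the curves, which the filter itself could have made.

So I need all three batches on a second material, above all the 3.5% one. I will run nylon beside 0.2 µm PTFE, six cells per combination, including ketoprofen at equal strength in the vesicles' own solvent. I will presoak the discs in receptor medium and check that the PTFE wets, since it may not in plain buffer.

After sampling for eight hours, I will calculate Q = (CV + vS)/A from the current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. Fitting the straight stretch against the square root of time gives me the rate as the slope and the lag as the squared horizontal intercept. Then I will cut up each disc, sonicate it in ethanol for 15 minutes and assay what it kept.

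For each donor I want the PTFE-to-nylon rate ratio with its confidence interval. If the ratio shifts with lecithin beyond replicate scatter, or the order flips, at least one filter is shaping the answer, however well the solution rates agree. I will drop a material that is slower, lags longer and holds more drug, and choose the lecithin level using one with short lags and little retention throughout.

I should also assay the receptor for lipid, as passing or ruptured vesicles could flatter the faster filter. Evidence across drugs is thin, so I cannot assume PTFE will win, and skin performance needs its own test. The pilot order should wait for these runs.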